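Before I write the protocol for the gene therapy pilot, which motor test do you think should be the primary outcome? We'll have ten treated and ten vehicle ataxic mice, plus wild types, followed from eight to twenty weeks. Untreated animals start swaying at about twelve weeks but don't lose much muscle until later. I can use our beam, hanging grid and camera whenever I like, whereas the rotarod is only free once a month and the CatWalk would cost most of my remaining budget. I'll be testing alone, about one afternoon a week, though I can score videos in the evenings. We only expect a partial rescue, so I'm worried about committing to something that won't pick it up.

I'd use the beam, with hind foot slips per crossing as the primary outcome. It detects mild incoordination and gives a graded score, so it has the best chance of showing partial rescue. Hang time on the grid mainly measures strength, which declines too late, monthly rotarod makes a reasonable secondary, and I wouldn't spend the budget on CatWalk.

Train on three consecutive days before baseline if you can, then film three crossings of an 80 cm run every two weeks. Testing half the mice each week, balanced across groups, should fit your afternoon. A 12 mm beam is a good start, but try 6 mm too, ideally on spare affected mice, and choose the width where they slip repeatedly but still cross. Film from behind or use a mirror to see both hind feet, and score under coded filenames.

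Prespecify one comparison, treated against vehicle, using each mouse's mean slips over weeks 14 to 20, adjusted for baseline. Averaging reduces noise, which matters because ten per group gives 80% power only for a difference of about 1.3 standard deviations. Frame the pilot around estimating the effect size.

Decide now that falls and dragging earn a worst score, or the sickest mice will vanish from your data. Record crossing time and weight too, and add a monthly grid test to track when weakness begins. Film that as well, and score hindlimb releases and pauses of about a second or more. Ataxic mice tend to cling and pause while healthy ones climb and hang by their forepaws, so before weakness sets in, more releases and less immobility may mean improvement. These scores aren't well established, so keep them exploratory and check them against beam slips within each group.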